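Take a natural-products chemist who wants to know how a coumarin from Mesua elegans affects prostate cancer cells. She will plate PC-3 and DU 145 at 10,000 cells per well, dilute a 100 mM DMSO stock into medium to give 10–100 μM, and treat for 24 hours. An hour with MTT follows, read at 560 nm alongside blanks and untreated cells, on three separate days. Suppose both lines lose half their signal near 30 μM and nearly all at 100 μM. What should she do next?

My first thought is that MTT measures the cells' reducing activity, so half the signal could mean fewer cells, dying cells or metabolically suppressed cells. That distinction is worth making because lipophilic phenolic coumarins of this kind can disturb mitochondria. Still, near-total loss after 24 hours most likely involves real injury. These lines double roughly once in a day or a day and a half, so arrest alone could explain much of the 30 μM result, but not the 100 μM one.

Could the solvent be responsible? DMSO is 0.03% at the midpoint and 0.1% at the top dose, well below the roughly 1% or more needed for substantial toxicity. I also doubt direct assay interference. Such coumarins absorb little at 560 nm, and chemical reduction of MTT or scattering by precipitate would raise the signal.

I'd accept this as moderate activity in both lines, with an MTT IC50 near 30 μM, and move on to how the cells are affected. She should treat at about 15, 30 and 60 μM with matched vehicle, inspect the cells, and count live and dead ones, including floaters, at 6, 24 and 48 hours. If they are dying, annexin V with propidium iodide and caspase activity will help identify the route. If they are fewer but alive, she should examine the cell cycle, and if counts are unchanged, mitochondrial function. A non-malignant prostate line tested alongside will show whether there is any selectivity.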